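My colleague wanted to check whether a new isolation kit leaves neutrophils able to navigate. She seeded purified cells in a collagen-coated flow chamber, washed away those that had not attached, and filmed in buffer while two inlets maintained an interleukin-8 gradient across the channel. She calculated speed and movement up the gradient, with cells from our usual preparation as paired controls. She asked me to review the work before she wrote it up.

I first considered the wash. Buffer undermines migration assays when thrombi supply the cue, because that guidance depends on blood continuing to flow over them. Her attractant comes from an inlet and is replenished throughout filming, so washing removes nothing that sustains the gradient.

I told her to proceed as planned. She should divide each cell's net displacement up the gradient by its path length, average within each preparation, and compare the preparations donor by donor, reporting speed separately. Her assay has no need for whole blood.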